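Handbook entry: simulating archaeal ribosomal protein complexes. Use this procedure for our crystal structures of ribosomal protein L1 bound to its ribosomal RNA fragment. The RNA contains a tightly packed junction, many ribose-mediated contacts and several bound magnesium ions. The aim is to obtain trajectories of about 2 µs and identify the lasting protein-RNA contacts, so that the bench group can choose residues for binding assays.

1. Build two fixed-charge systems, ff19SB/OL3 in OPC and ff14SB/OL3 in SPC/E, with matching ion parameters. Relying on OPC alone is risky because it can disrupt intricate RNA folds and interfaces over microseconds. SPC/E may better preserve our 2′-OH contacts.
2. Keep polarizable O3P out of production. With ff19SB/OL3 it can unravel loops and termini, which resembles improved sampling.
3. Restrain structural magnesium, since it can escape. Use at least 10 Å padding and 0.15 M salt, minimize, and release the other restraints gradually.
4. Run about four 500 ns replicas per system before extending. Plot junction and interface contacts against time throughout, because losses often start later.
5. Calculate RMSD separately for protein and RNA, and view any mobile region, since one partner can fail while the other looks normal.
6. Compare the systems with identical contact cutoffs before recommending residues. Treat losses confined to OPC as possible artifacts. Evidence for its interface problem is thin, and stability does not prove accuracy, so include disputed contacts in the binding assays.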